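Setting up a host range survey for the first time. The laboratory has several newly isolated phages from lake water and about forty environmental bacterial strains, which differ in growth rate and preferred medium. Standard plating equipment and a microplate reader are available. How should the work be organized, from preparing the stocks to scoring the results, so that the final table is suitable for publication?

Run it in two stages, with a spot screen of every combination followed by efficiency of plating for the positives.

1. Purify each phage through three single-plaque rounds, grow it on its isolation host, filter and titre. Aim for at least 10^9 PFU/mL and enough for the whole survey.
2. Have DNA from each nuclease-treated stock sequenced and assembled de novo, since two phages can persist through picking and could pool their host ranges. If several genomes appear, screen fresh plaques by genome-specific PCR and resequence any carrying only one. For unsequenced or inseparable stocks, attribute results to the stock.
3. Identify the strains by 16S sequencing, freeze them in glycerol and work from fresh streaks.
4. Use the plate reader for growth curves, then batch strains by medium and speed. Establish even lawns for each, starting with 100 to 200 µL of exponential culture in 3 to 4 mL of 0.5% top agar with 1 to 5 mM calcium and magnesium.
5. Spot 5 µL of tenfold dilutions, including a buffer control and the isolation host in every session. Read when lawns mature and again a day later.
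6. Titre positives in full overlays, dividing by the same day's titre on the isolation host. Use three independent cultures, and repeat the negatives too.
7. Score separately for plaques, clearing without plaques, no effect and untestable, since clearing alone doesn't prove replication. Report mean efficiencies with their spread, detection limits and growth conditions.

For strains that won't form lawns, follow growth with and without phage in the reader and confirm a rise in titre. Pilot five strains first, and photograph every plate.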